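A lawn assay is meant to tell you whether one yeast responds to a killer yeast beside it. You look for clearing, stain dead cells and count colonies. All three can be negative while the neighbours respond by elongating, because all three register only death or inhibition. Several readouts with one blind spot amount to little more than one readout.

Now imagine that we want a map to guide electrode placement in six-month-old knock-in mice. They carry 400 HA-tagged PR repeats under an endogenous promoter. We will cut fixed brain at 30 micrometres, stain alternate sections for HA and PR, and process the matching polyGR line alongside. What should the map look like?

Again we have different reagents asking a single question, which here is whether enough epitope can be reached after fixation. Whatever falls outside that question is missed by all of them. The stains correspond to the death readouts, and unseen protein to the elongating cells, so we risk declaring every region free of polyPR.

What actually happens has to be learned from these mice. Expect cytoplasmic polyGR in neurons, and polyPR sections resembling wild type with either antibody, despite the nuclear signal familiar from short, overexpressed repeats.

With yeast you can wait longer and examine cell shape, but no change of staining is known to help here. Dissect the candidate regions unfixed. Compare transcripts by quantitative RT-PCR on sequence that both lines share, avoiding the repeat. Then sonicate tissue in RIPA buffer with 2% SDS and run a polyPR sandwich immunoassay against wild type. A positive region expresses the protein, though you still won't know in which cells.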